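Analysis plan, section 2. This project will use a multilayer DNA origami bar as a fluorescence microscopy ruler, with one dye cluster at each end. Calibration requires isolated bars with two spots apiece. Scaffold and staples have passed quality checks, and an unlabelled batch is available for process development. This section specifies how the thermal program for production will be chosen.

The customary multi-day ramp keeps finished structures warm, which appears to promote multimers. We will instead locate folding by recording 350 nm scattering while cooling unlabelled mixture from 67 °C, at 30 minutes per 1 °C step. Large rises will define the window, and plateau times will set the dwells. Production will comprise 15 minutes at 67 °C, those steps alone, and rapid cooling to 4 °C. Since scattering also registers aggregates, and short programs are established for few designs, acceptance will require a gel and images of extracted monomers.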